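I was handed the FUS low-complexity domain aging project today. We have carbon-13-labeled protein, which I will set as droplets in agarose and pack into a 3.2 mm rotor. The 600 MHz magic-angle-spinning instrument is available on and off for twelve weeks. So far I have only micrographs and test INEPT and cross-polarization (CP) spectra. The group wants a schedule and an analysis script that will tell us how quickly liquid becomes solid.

My first thought is to fit one conversion rate, with INEPT falling as CP grows. But that assumes each mobile molecule always gives the same signal. A droplet can grow a solid shell while its interior stays liquid, and INEPT can then strengthen and sharpen over weeks, probably because the protein inside tumbles faster. I need two expected curves, and my script must allow INEPT to dip by roughly a tenth and then climb past its starting value.

I will take both spectra straight after packing and repeat them for two days. Solid can form within hours, so I cannot call the first point solid-free. I will fit the early slopes separately. They need not balance, perhaps because protein with intermediate motion escapes both experiments.

Then I will measure weekly through week twelve, even if CP flattens, since INEPT may still be rising. I will allow about 10% uncertainty between sessions.

Each time I will compare integrals and linewidths and look for newly resolved J multiplets. Area is roughly proportional to N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the transverse relaxation times. I will measure both times and divide out the exponential. If a gain vanishes, I need no extra liquid protein to explain it.

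Proteolysis or dissolving droplets could also sharpen lines. I will age parallel samples, run their supernatants on gels for fragments or a strengthening intact band, and confirm by microscopy that droplets persist.

If we add a bulk condensed phase, I should allow for hardly any dip, a smaller rise and slower CP growth. Other labs' results are mixed, and droplets that solidify throughout or contain RNA may differ, so my own spectra must establish whether and when the rise happens.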